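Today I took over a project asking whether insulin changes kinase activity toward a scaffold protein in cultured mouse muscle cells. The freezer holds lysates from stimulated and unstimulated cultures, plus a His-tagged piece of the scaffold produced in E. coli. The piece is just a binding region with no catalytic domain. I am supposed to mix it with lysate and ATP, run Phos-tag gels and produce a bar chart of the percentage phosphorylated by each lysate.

Most people would run the two reactions and plot the final shifted fractions. That would assign every phosphate to the lysates, although E. coli can phosphorylate even a noncatalytic fragment during expression. Both bars would be too tall, and any fold response would look too small. The evidence I know of is slim and says nothing about this scaffold, so my priority is a measured baseline.

First I will put untreated and phosphatase-treated fragment on both Phos-tag and ordinary gels. I am looking for a slow band that depends on Phos-tag and weakens with phosphatase. Without one, I can move straight to the assay.

If it is there, I will check whether the kinases of interest need a priming phosphate, in which case I should leave it on. Otherwise I will use untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Six hours at 37 °C is a reasonable first try, but a pilot will show what dose and time bring the band to a plateau. I will carry a mock tube alongside and look for precipitate or breakdown.

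Carried-over phosphatase would erase new phosphorylation, so I must recapture the fragment on Ni-NTA. Then I will dialyze it into kinase buffer containing neither phosphate nor EDTA, inspect the remaining shift, and aliquot one batch for the whole project.

My initial reactions will contain 2 µg fragment, 30 µg lysate protein and 50 µM ATP, held for three hours at room temperature. Each gets a complete duplicate stopped at time zero, and all share a gel with a no-lysate control.

Taking f as slow/(slow + fast), I will plot f(end) − f(zero). Finally, I will verify loading on an ordinary gel and make sure phosphatase collapses the new shift. The bars will represent each lysate's overall balance of kinases and phosphatases.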